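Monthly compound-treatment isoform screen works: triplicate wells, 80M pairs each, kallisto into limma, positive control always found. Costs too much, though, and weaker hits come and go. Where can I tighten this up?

My best bet is to trade depth for replication, say four or five wells at 30 to 40M pairs each. Weak hits that come and go are usually near the limit of your power, and a strong positive control won't reveal that. In order, I would:

1. Test the saving on existing data. Subsample a few runs to 20, 30, 40 and 60M pairs with seqtk, using the same seed for both mates, and compare effect sizes and recovery of reproducible hits. Rare isoforms will suffer first, so let those you care about set the floor.

2. Account for quantification uncertainty, if you don't already. Run kallisto with -b 100, import with edgeR's catchKallisto, and divide counts by the estimated overdispersion before filterByExpr and voomLmFit. This often recovers power for just the computing time. Use diffSplice (limma 3.64 or later) on those same divided counts if you want isoform switches rather than abundance changes. The gain may not hold for every dataset, so reanalyse a few past months and check that weak hits recur more consistently.

3. Put extra wells into vehicle controls. Six to eight per plate helps every comparison, since they all share that baseline. Randomise positions, keep confluence and DMSO consistent, and include plate or month in the model.

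4. Confirm borderline hits in a fresh plating. Wells from one culture miss variation between days. Compare effect sizes across months, because a steady effect crossing back and forth over the FDR cutoff is a power problem, whereas one that changes sign is probably noise. A low dose of your positive control would track sensitivity.

5. Price the libraries against the reads. Four wells at 40M cuts sequencing by a third but adds a prep, so if preps dominate, stay with three and try reduced reaction volumes. Keep paired reads and full transcript coverage, since 3' tag methods miss most splicing.

If you mostly follow the same few dozen events, targeted amplicon sequencing would save much more, with full RNA-seq reserved for hits. For open discovery, the fallback is to screen shallowly and resequence promising libraries and their controls more deeply.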